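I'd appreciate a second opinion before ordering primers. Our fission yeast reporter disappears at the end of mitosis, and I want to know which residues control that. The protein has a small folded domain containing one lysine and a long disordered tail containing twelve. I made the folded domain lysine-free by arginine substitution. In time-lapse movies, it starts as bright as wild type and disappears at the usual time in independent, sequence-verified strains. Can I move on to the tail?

Dismissing this negative too quickly would cost you a needless round of cloning. A lysine-free domain is hard to interpret when it carries several substitutions, because some may cancel the stabilization caused by another. Your domain had only one lysine, so you have already tested that site alone. It is not individually required for removal, and you can move on.

Mutate the tail as a whole and in two or three blocks, using any ubiquitination evidence to set priorities. Compare brightness with wild type before mitotic exit, then score the fraction of cells retaining signal at a matched stage in each strain. Subdivide any block that persists. When a suspect emerges, test it alone against the remaining sites in that block. If no single change works, try small combinations, including the domain lysine if needed, since sites may be redundant.

Finally, confirm that the persistent protein localizes normally. Describe the residue as controlling degradation until you have biochemical evidence that ubiquitin attaches there.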